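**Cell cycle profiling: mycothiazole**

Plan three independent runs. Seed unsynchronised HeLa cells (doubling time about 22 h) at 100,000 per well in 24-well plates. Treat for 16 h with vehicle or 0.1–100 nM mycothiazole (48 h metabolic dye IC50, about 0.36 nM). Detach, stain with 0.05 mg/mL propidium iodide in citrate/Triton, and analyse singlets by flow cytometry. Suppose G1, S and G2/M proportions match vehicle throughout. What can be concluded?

Propidium iodide reports DNA per nucleus, so your histogram shows how cells are distributed around the cycle. A block at one stage changes that distribution as cells pile up behind it and drain from the other stages.

Could the exposure be too short or weak to show that? Sixteen hours is about three quarters of a doubling. A prompt G2/M block would collect most of the population, while a G1 block would largely empty S and G2/M. Even a block taking several hours to develop should be obvious. Your top dose is also nearly 280 times the metabolic IC50. That value may partly reflect mycothiazole's inhibition of mitochondrial complex I, so it needn't equal the IC50 for growth, but the range comfortably covers the concentrations whose effect you want to explain. Only a weak or late block would plausibly escape.

Could arrested cells be lost? Mitotic cells detach easily and lack a nuclear envelope, so they can be under-recovered in citrate/Triton. Pool the medium with the detached cells. Even so, a substantial mitotic block would stop G1 being replenished, so this loss is unlikely to leave all three proportions matching vehicle at every dose.

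If there were no phase-specific block, you would see exactly the profile you describe. You would also see it if reduced energy supply slowed all phases about equally, because proportions do not measure speed. That limits what you can say about proliferation, but it doesn't conceal a selective arrest.

You can conclude that mycothiazole at 0.1–100 nM causes no detectable phase-specific arrest in HeLa cells within 16 h, which argues against a prompt checkpoint or mitotic block as the cause of its potency in the dye assay. Whether the cells are dividing normally or slowing uniformly is a separate question that cell counts or an EdU pulse would answer.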